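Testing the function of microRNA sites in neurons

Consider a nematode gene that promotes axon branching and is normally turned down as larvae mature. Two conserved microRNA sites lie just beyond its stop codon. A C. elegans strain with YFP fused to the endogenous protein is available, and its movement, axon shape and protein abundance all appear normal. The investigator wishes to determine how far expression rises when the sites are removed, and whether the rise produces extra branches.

These two questions require two genetic backgrounds. The fusion reveals how much protein is made, while the untagged gene reveals what that excess does. Extra branches appear only when activity passes a threshold, and a mildly impaired fusion may accumulate severalfold without reaching it. Neither normal anatomy nor normal abundance in the starting strain excludes such impairment.

1. **Edit both backgrounds identically.** Inject tagged and untagged animals separately, since recombination will almost never split the tag from a nearby deletion. Retain each parent.
2. **Remove only the sites.** Make both single deletions and the double, because one site may cover for the other. A complete UTR deletion may also discard elements that support expression.
3. **Quantify the tagged series.** Fold derepression equals (M − B) / (P − B), where M is mutant fluorescence, P is parental fluorescence and B is background. Compare the same neuron at the same stage, and verify similar mRNA responses in both backgrounds by RT-qPCR.
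4. **Choose scoring conditions.** Survey several growth temperatures before committing to one.
5. **Take the phenotype from the untagged series.** Count branches per axon in all strains together. Fewer extra branches in tagged mutants, despite comparable derepression, suggest that YFP interferes.
6. **Assay the fusion's function.** Compare a direct target of the protein between the unedited parents.
7. **Challenge negative results.** Combine each apparently silent deletion with loss of a parallel repressor, and compare with loss of that repressor alone. Propagate lethal combinations with a rescuing array and score array-free offspring.

Masking appears greatest near the threshold. At very high expression, both forms of the protein may cause equally severe defects, so only agreement at a moderate allele justifies phenotyping in tagged animals alone. The tagged strain remains suitable for questions purely about expression.

The evidence for masking rests on a single fusion protein. Its frequency, and the benefit of shrinking or relocating a tag, remain unsettled.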